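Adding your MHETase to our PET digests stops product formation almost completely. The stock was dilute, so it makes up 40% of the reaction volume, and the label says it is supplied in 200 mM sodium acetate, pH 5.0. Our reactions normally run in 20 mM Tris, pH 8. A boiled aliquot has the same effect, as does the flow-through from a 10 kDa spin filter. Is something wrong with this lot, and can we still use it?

The lot is probably fine, and you should be able to use it after a buffer exchange. The storage buffer is almost certainly acidifying your digests. At 40% of the volume, it contributes 80 mM acetate against at most 20 mM Tris, enough to pull the pH down to roughly 5 to 6, where most PET hydrolases work poorly. Your controls fit this, since the inhibitor survives boiling and passes through a filter that retains the enzyme.

To confirm, mix a mock reaction and measure its pH. Then run a digest with 40% plain 200 mM sodium acetate, pH 5.0, alongside one with the flow-through adjusted to pH 8. The first should stall and the second should recover.

The best fix is to exchange the MHETase into 100 mM Tris or sodium phosphate, pH 8, using your 10 kDa filter. Concentrate it tenfold at 4 °C, dilute with new buffer, and repeat twice, leaving it concentrated at the end so you can add less. Try a small portion first to check for precipitation and recovery, because dilute protein can stick to the membrane. A desalting column is a good alternative if losses are high.

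For a quicker workaround, raise the reaction buffer to 150 to 200 mM Tris, pH 8, before adding the enzymes, then check and adjust the final pH. Give your controls the same acetate and Tris concentrations, since both can affect rates. I would move to about 100 mM buffer routinely anyway, as PET hydrolysis releases acid. Set the pH of Tris at your reaction temperature, because it falls on warming.

If neutralized flow-through still inhibits, the salt or another small solute is responsible, and buffer exchange should remove that too. Before committing a large digest, check by HPLC that the exchanged enzyme converts MHET to TPA. Failure there, despite good protein recovery, would be the reason to request a replacement.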